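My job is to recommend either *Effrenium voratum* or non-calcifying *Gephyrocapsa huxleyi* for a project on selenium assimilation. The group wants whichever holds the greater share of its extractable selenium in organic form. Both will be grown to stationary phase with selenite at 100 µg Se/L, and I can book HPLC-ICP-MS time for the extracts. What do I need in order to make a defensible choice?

The ranking rests on a fraction with selenite in its denominator, so I have to settle the wash first. In both algae, repeated saline washing strongly lowers extract selenite, and including phosphate lowers it further, while organic selenium largely holds steady. The organic share can thus rise without any extra assimilation. With just one routine rinse, I could choose a species because of how its pellet washes.

I need two preparations from every culture.

1. I will divide the culture and harvest both portions at 5,700 × g for 20 minutes at 4 °C. GF/C filters are out, because they leave more selenite even with further washing.
2. I will resuspend one pellet in ice-cold 0.6 M NaCl, 2.38 mM NaHCO₃ and 25 mM sodium phosphate at pH 7.5. Its partner gets phosphate-free saline of matching pH and osmolality.
3. I will spin at 3,800 × g for 10 minutes at 4 °C, discard the liquid and repeat until each pellet has had three washes in its own solution.
4. I will count the recovered cells, extract everything identically and check the selenite peak by standard addition.
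5. For each preparation, I will calculate organic selenium per cell and divide organic selenium by total extract selenium to get the share.

What washes away is probably trapped medium and surface selenite, though phosphate might also pull some from intact cells. Neither preparation tells me location. I will call the remainder after phosphate "putative, wash-resistant selenite" and put the plain-wash figures next to it.

If the same alga leads under both washes, I will recommend it. If the order flips, I will tell the group that the share cannot settle the choice and recommend the one with more organic selenium per cell.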